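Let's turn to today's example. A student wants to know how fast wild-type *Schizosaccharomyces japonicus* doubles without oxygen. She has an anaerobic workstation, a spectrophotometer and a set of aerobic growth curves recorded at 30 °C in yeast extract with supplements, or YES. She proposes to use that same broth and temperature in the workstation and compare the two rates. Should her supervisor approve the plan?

Yes, she should go ahead with the broth she has. Some of you will remember a warning about growing this organism anaerobically. That warning concerns Edinburgh Minimal Medium, EMM. Cells can multiply in it at close to their aerobic speed at 37 °C, but laboratories have had conflicting outcomes, and we don't know why. Anyone depending on EMM has to check it in their own setup, after an anaerobic passage in EMM, and may need to move to YES or to buffered, supplemented yeast nitrogen base.

Now look at her bottle. She is already using YES, an established medium for this job, and her question does not call for a defined one. She has no reason to screen media. Nor does she need ergosterol or Tween 80. This yeast makes hopanoids that do the work of sterols.

So she follows the ordinary routine. First, she grows a YES starter overnight in air at 30 °C. Second, she takes it into the workstation, inoculates oxygen-purged YES, and waits until that culture reaches the end of exponential growth. This thins out the sterols and unsaturated fatty acids that the cells brought with them. Third, she uses those cells to start her measurement flasks, with aerobic YES flasks running in parallel.

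Fourth, she carries *S. pombe* along as the usual negative control. It will divide a few times and should then stop. If it keeps going, she suspects oxygen.

Fifth, she reads optical density through the lag, the exponential phase and the plateau, using her first run to set later sampling times. She plots the natural logarithm of density against time, fits the straight portion, and divides ln(2) by its slope. That is her doubling time. Finally, if the comparison has to be precise, she counts cells too, because their dimensions change without oxygen.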